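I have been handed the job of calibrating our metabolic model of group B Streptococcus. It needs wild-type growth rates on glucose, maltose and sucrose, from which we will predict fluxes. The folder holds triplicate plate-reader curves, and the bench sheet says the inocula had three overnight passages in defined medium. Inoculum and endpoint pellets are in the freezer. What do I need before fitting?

First I need to know whose growth these curves describe. Even one night in defined medium can enrich mutants of the fatty acid synthesis repressor FabT, and these cells had three. If that inflated the rates, my fluxes will inherit the error. I cannot assume it cancels between sugars.

I will sequence *fabT* directly from the pellets, alongside stock grown in Todd Hewitt. At a double peak, mutant height/(mutant height + wild-type height) estimates the mutant share. Clean traces could still hide variants below roughly 15–20% each. Evidence for this selection covers only one background and recipe, so ours may be unaffected.

For the final rates, I want a fresh plate. I will grow three colonies separately overnight in Todd Hewitt, subculture in it to OD600 0.4, wash twice in sugar-free defined medium, and start each sugar and a no-sugar control at 0.05. I will fit the linear stretch of ln(OD) after the first doubling or two. A rate enters the model once its starting and final populations pass the *fabT* check.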